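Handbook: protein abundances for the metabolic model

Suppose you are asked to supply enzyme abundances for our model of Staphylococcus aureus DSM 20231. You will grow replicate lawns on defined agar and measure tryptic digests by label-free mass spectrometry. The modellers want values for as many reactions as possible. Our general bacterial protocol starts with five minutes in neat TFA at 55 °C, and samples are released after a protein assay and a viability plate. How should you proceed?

1. Use bead-beating in place of the general protocol. TFA cuts peptide identifications from lawns of this strain to roughly a third, leaving less evidence from which to quantify enzymes. Our release checks will not catch this, since TFA lysates produce no detectable colonies and fairly normal protein values.

2. Replace the preparation in full. The reason for the loss has not been identified, so merely shaking the acid with beads may not restore coverage.

3. Suspend each lawn, take the equivalent of 2 mL at OD600 = 1 and wash it in PBS. This standardises input and removes medium.

4. Add 500 µL of 2% SDS and denature for 10 minutes at 95 °C. Buffered 8 M urea also works, but leave it unheated, as hot urea modifies proteins.

5. Break the cells with 0.1 mm silica beads at 6.5 m/s. Use three cycles of 45 seconds, with rests of 90 seconds to limit warming.

6. Pellet beads and debris at 10,000 × g for 5 minutes and transfer the supernatant. Plate an aliquot, because inactivation must be confirmed with any lysis. Assay protein to set the digest input.

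7. Bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. For these lysates, SP3 usually gives fewer missed cleavages than in-gel or in-solution digestion.

8. Remove detergent and salts with three washes of 80% ethanol, followed by one of acetonitrile.

9. Incubate at 37 °C for an hour in 100 µL of 100 mM HEPES (pH 8.5), 10 mM TCEP and 50 mM chloroacetamide, to reduce disulfides and cap cysteines.

10. Digest at 37 °C overnight with one part trypsin to fifty parts protein. Acidify to stop the reaction, then desalt on C18.

11. Measure equal peptide loads with the same settings so that replicates are comparable, and send the resulting abundances to the modellers.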